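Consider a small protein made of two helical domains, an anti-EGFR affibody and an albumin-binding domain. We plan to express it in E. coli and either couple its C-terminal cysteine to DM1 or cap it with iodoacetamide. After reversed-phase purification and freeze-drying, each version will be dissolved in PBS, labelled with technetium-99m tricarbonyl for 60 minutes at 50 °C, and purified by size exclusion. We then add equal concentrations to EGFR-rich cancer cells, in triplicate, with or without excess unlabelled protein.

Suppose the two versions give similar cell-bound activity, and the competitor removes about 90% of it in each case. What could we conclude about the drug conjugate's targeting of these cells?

We first consider whether an hour at 50 °C could have left much of the protein misfolded, since two equally damaged preparations might also look alike. That would require unfolding that persists after cooling. Affibodies and albumin-binding domains are small three-helix bundles that refold rapidly and have no disulfides to scramble, and the terminal cysteine is blocked in both versions. Lasting damage from such mild heating is therefore unlikely, and the competition result fits a functional binder, since denatured protein sticking to cells would generally not be displaced.

Removal of about 90% of the signal means that most cell-bound activity depends on saturable sites, which for this affibody on these cells we can reasonably identify as EGFR. Only about 10% is nonspecific in either case, so the hydrophobic drug has added no obvious stickiness. Similar totals also mean similar specific binding at this concentration, although they do not establish identical affinities.

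We conclude that the DM1 conjugate retains specific, EGFR-mediated targeting of these cells, comparable to that of the drug-free protein under the conditions tested.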